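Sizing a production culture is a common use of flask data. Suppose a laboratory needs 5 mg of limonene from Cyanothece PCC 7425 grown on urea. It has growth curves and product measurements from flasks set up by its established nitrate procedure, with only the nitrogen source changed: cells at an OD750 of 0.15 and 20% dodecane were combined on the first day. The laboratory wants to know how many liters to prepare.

The required volume is the target mass divided by the titer, so an avoidably low titer leads to an oversized batch. These flasks probably give such a titer. An amount of dodecane that this organism tolerates on nitrate suppresses it when it is dilute and living on urea. The resulting shortage of producing cells outweighs the small quantity of vapor retained early on.

The remedy is to leave the culture without solvent for about three days. Because few conditions have been examined, confirm the benefit before scaling up. Prepare triplicate flasks that receive dodecane at zero hours, at 72 hours or not at all, alongside a matching nitrate series at twice the molar concentration of urea. The ratio of overlaid to solvent-free growth measures tolerance in each medium.

For each timing, add the limonene in the final overlay to that removed by sampling, and divide by the culture volume. Size the batch from the higher urea titer and use that schedule. Even then, allow at least about twice the volume that nitrate would require.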